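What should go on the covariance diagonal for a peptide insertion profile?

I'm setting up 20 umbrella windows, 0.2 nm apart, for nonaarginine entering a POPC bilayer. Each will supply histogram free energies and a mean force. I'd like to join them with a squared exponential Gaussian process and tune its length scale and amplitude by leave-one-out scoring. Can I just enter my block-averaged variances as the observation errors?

Best answer: Let the fit estimate those errors. If you pin them to simulation statistics while learning the kernel, the length scale collapses, and you can expect about six times the profile error and twice the uncertainty. The kernel is probably chasing model mismatch that sampling variances leave out, although underestimated or correlated sampling error could also be responsible. The cure is the same in either case.

Add blockdiag(σf²I, σd²I) and 10⁻⁸ jitter to your joint value and derivative covariance to get C. Here σf is an unknown shared by the histogram values, and σd is another shared by the forces. Try broad normal priors on the logarithms of both, and of the length scale and amplitude, leaving room for noise far above your block estimates.

Remove window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces. For data y, run the No-U-Turn sampler on ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors. Your error bars may still run small, but report the profile averaged over those four-parameter draws.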